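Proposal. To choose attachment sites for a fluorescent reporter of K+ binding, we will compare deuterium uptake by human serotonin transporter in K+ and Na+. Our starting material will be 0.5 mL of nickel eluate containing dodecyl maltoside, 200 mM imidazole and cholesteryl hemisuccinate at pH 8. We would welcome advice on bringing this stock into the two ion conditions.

Review. Splitting the stock by dilution would send its other solutes into both arms. That looks balanced, but a protein can be indifferent to a solute in one state and sensitive in another, and the response then passes for an effect of switching states.

Imidazole behaves this way with your transporter, by an unknown mechanism. It raises uptake in K+, with no substantial effect in Na+. Transmembrane segment 10 could thus look like an excellent reporter site, and you could spend months on constructs chosen for a signal that depends on elution buffer.

Because equal imidazole cannot be trusted to cancel, please specify dialysis of half the stock into each ion buffer. Keep the detergent and cholesteryl hemisuccinate unchanged, and verify ligand binding afterwards. Shortlist only sites where the dialysed protein shows a difference beyond replicate error, ideally at consecutive time points.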